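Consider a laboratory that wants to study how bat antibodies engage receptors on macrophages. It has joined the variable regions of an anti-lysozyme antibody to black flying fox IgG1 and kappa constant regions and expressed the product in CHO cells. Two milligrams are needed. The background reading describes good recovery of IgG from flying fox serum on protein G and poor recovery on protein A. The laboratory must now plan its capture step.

A binding preference measured on serum describes a population of antibodies and need not hold for any one subclass. Resin for a recombinant antibody is therefore chosen from its own Fc. Black flying fox IgG1 illustrates the difference, since it purifies on both proteins A and G despite the behaviour of serum. A mixture of subclasses in serum is the plausible, though unproven, reason.

This laboratory should begin with protein A, which typically allows milder elution, at pH 3.0 rather than 2.7. Clarified medium is applied below capacity, washed with 25 mM Tris, 25 mM NaCl, pH 7.4, and eluted with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. The product is neutralised at once and transferred into PBS.

Because equal yields have not been established, the heavy chain should be traced through load, flow-through and eluate. Substantial unbound intact antibody is the signal to change to protein G. For an uncharacterised subclass, the first choice rests instead on how well each resin's CH2–CH3 contact residues are conserved relative to human IgG1.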